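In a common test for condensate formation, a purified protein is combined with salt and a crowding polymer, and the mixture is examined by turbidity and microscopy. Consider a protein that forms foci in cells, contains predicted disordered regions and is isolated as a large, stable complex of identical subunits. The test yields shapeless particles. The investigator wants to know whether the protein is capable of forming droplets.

Condensation often depends on many weak contacts between flexible regions. Assembly can fold or bury those regions, leaving the polymer to drive intact complexes into aggregates. A negative result with complexes therefore says little about subunits.

It follows that dissociation must come first. Urea can achieve it, but also unfolds cores and weakens condensation. The right dose is thus the smallest at which light scattering shows dissociation while circular dichroism shows that the core survives.

The protein must meet urea before polymer and salt, and must stay in it to remain dissociated. By mass balance, when the protein premix contributes a volume fraction f, the remaining solution needs a urea concentration of (target − f × premix concentration)/(1 − f). A 3 M target with one quarter of the volume at 4 M requires about 2.67 M.

Since aggregates also scatter light, droplets must be identified by microscopy. Since urea could act by denaturing, an assembly-defective mutant should be checked without it. The argument fails where unfolding precedes dissociation, or where oligomerization itself supplies the contacts for condensation.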